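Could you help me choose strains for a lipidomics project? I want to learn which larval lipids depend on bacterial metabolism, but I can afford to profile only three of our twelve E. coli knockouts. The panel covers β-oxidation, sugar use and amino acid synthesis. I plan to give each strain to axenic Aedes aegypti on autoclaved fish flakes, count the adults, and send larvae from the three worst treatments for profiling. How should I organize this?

An adult count comes from both what a strain can do and how much of it you add. At about 10⁸ CFU/mL, the MG1655 β-oxidation knockouts ΔfadE and ΔfadH yield as many adults as wild type. From a small inoculum they fall short, with only about half to two-thirds of larvae becoming adults. A shortlist made at a heavy dose could therefore omit the very strains you want, and retesting that shortlist would never recover them.

1. Run all twelve knockouts from a low inoculum, with about 10⁸ CFU/mL for comparison. Include wild type at both doses and uninoculated larvae. Whether heavy dosing also hides defects in your other pathways is unknown, so they need both doses too.

2. Establish the low dose before the main run. Begin at a nominal 10³ CFU/mL and plate the suspension to see what you deliver. Increase it if wild type does not reliably bring larvae through.

3. House larvae singly on equal rations and check them daily for 14 days. Record adult emergence, its timing, stalled larvae and deaths.

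4. Count CFU in the water over time and in larvae, including fourth instars. Otherwise you might pay to profile larvae that simply lack bacteria.

5. Sort the strains. Where a defect appears only at low dose and counts are normal, confirm the gene's role by complementation. Where counts are also low, try an intermediate dose and resolve growth or colonization before claiming a metabolic role. A strain that cannot divide gets no fair metabolic test from a small inoculum. Where the doses agree, there is no sign of a hidden defect.

Choose your three from the strains that support development poorly despite normal counts, and rear the lipidomics samples at the verified low dose, with wild type beside them.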